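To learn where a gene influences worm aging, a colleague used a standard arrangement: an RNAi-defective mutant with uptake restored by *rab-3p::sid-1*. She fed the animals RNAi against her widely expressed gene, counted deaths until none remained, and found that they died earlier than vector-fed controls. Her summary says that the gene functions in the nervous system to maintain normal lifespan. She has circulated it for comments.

Most people would first look up the promoter's tissue, perhaps confirm it in young animals, and credit that tissue with the effect. But a survival assay lasts weeks, and specificity need not last as long. From about adult day 5, *rab-3* constructs can be expressed in the gut, and *rab-3p::sid-1* worms can respond to RNAi against intestinal genes. Her result thus implicates neurons, intestine or both. Adding a control without the transgene would check for residual RNAi but would leave this ambiguity untouched.

She should image a promoter reporter at days 1, 5 and 10, using equally old nontransgenic animals to judge autofluorescence. Because silencing can occur without visible expression, she should also challenge the actual strain with *elt-2* RNAi and, above all, measure reporter knockdown inside and outside neurons in old adults. Intestine-specific knockdown of her gene would then show whether the gut could produce the same effect.

The evidence for this behavior is limited, and her line may prove clean. Until she knows, the summary should call a neuronal role possible but unproven.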